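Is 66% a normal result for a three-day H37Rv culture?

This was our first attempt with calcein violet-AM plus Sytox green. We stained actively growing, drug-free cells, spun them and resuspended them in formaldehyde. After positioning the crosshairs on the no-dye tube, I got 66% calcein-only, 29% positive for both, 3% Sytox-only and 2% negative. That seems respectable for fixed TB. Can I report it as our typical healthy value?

**Accepted answer:** Regate it first. A culture like yours ought to give roughly 90–95% calcein-only, with Sytox-only at 5% or less, even after fixing. Neither the cell wall nor formaldehyde costs you a third of the signal. Indeed, 95% of your events already contain calcein.

The likely culprit is the green crosshair. Adding Sytox raises the background of intact cells, so a line placed on a no-dye tube can slice one healthy population in two.

Keep your calcein threshold, but replace the quadrants with polygons. Follow the outline of the entire live cluster in your stained sample to set its Sytox limit. Run heat-killed cells with both dyes to place the dead gate, and use single-colour tubes to rule out spillover. Much of that 29% will probably return to the live gate.

If a distinctly brighter double-positive group remains, leave it outside and check the culture's history. Values in the sixties are typical well beyond a week of growth. The benchmark has only one laboratory behind it, so test your final gates on known live/dead blends.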